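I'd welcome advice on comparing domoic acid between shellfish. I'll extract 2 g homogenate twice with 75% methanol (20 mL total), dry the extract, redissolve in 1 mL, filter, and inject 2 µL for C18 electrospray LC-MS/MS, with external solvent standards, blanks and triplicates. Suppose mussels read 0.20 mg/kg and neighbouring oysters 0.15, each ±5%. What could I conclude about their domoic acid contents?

At face value, the mussels contain about a third more domoic acid than the oysters, and the 0.05 mg/kg gap is several times the replicate scatter.

That comparison requires domoic acid to give the same response in both extracts, and the absolute values require that response to match clean solvent. Neither is safe here. You are concentrating the extract of 2 g of tissue into 1 mL, and filtration leaves the salts, amino acids, betaines and other soluble material in it. Even a 2 µL injection carries the extractables from 4 mg of tissue. Co-eluting compounds at that loading can readily change electrospray response by tens of percent, usually by suppression, and mussels and oysters differ in composition.

Only a modest difference is needed. If both truly contained 0.25 mg/kg, 20% suppression in mussels and 40% in oysters would give exactly your readings. A larger difference could conceal a reversed ranking. Triplicates reproduce this bias, and blanks cannot reveal it, so ±5% describes precision alone.

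To resolve it, use standard additions for each species, spiking the homogenate before extraction so that recovery is covered too. Your final extracts read about 300 to 400 ng/mL, which should leave room for tenfold or greater dilution on a sensitive instrument. Dilution or anion-exchange clean-up would reduce the interference, and post-extraction spikes would show how much remains.

As it stands, you could conclude that both contain detectable domoic acid, at apparent levels roughly a hundredfold below the 20 mg/kg regulatory limit. You could not conclude that the mussels contain more than the oysters.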